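How much does a band of the right size prove? I've been reading about gasdermin D, a cell-death protein. In macrophage-like cells infected with mycobacteria, it can yield two fragments near 30 kDa, only one matching the pore-forming form. Antibodies detect both, so measuring the whole region overstates activation.

Then there are mismatch repair assays, where cutting by PstI is taken to mean that DNA has been corrected. PstI can nick an uncorrected site, and if a repair nuclease has nicked the opposite strand nearby, the same fragments appear anyway.

Both readouts add an unintended product to the intended one because the two travel together.

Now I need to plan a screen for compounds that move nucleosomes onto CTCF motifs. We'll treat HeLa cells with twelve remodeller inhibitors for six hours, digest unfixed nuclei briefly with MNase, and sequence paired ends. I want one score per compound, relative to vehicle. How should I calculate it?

Any simple count of nucleosome-sized fragments would be my version of the unresolved band, collecting whatever protects that much DNA. Bound CTCF sites can give central fragments of 122–137 bp, some probably due to the factor complex. A 130–200 bp count could therefore start too high, and a compound that replaced CTCF with a nucleosome might look inactive. Repair assays can subtract a no-polymerase blank, but I have no equivalent, and my central signal may include real, fragile nucleosomes.

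I'll score encroachment using 162–188 bp fragments, as central signal divided by the regional mean. I'll drop 138–161 bp, despite losing the 147 bp class, and record 122–137 bp alongside. Since other groups get differing results, I'll first test those limits on a vehicle plot of length against motif distance. Hits will need treated and vehicle CTCF ChIP, plus H3 ChIP at two digestion levels, before I claim replacement.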